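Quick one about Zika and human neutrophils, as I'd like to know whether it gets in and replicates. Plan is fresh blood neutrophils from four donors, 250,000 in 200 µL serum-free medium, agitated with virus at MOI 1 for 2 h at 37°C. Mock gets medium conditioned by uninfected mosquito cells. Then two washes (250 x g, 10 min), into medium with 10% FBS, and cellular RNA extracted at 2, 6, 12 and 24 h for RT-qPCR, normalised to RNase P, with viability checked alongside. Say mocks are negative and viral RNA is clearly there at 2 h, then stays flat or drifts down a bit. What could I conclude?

The measured RNA starts in the inoculum, where genomes usually outnumber infectious units by roughly a hundredfold or more. At MOI 1, retaining just 1% could therefore leave hundreds of thousands of copies. During incubation, virions can remain free, stick to neutrophils or be internalised. Washing removes most free virus, but attached particles pellet with the cells, their RNA protected from nucleases. Extraction then pools surface virus, virus awaiting degradation in vesicles and any cytoplasmic genomes. Surface binding alone could supply the whole signal, and neither negative mocks nor RNase P normalisation distinguishes these pools.

Afterwards, input RNA can persist, detach or decay, giving exactly a flat or falling curve. Progeny released into the medium would be missed, and dying neutrophils could be lost, particularly by 24 h. However, substantial replication should also raise cellular RNA, so these losses are unlikely to conceal it if viability holds.

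The supported conclusion is that Zika RNA associates with neutrophils, with no detectable amplification over 24 h. Entry is not established. Testing it requires protease stripping before extraction, with cells exposed at 4°C to verify removal of surface virus, or inside/outside staining. Supernatant titres and negative-strand RT-qPCR would strengthen the conclusion about replication.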